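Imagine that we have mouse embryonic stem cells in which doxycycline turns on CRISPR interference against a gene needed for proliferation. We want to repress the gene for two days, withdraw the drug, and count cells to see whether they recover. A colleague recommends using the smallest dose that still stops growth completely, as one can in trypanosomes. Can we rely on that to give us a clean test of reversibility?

Your first instinct would be to use the customary dose and change the medium. Do that and you will get repression, but if growth never returns, you won't know whether repression ever ended. Lingering drug is one possible culprit.

Your colleague has a real precedent. In a bloodstream trypanosome VSG RNAi line, 300 pg/ml doxycycline gives maximal arrest, and cultures washed after 12 hours grow back, albeit from few of their cells. So the procedure is workable there. Whether it beats a larger dose is a separate matter, which that success doesn't settle, and stem cells may need far more drug.

We therefore test it. Make a threefold series through 300 pg/ml, from a tenth of that up to the customary dose, and include untreated cells. After two days, wash half the wells. Follow counts and target mRNA for at least three more days, longer if the transcript is slow to return. We will take the lowest dose that keeps unwashed cells arrested, and judge reversibility only in wells where repression has lifted.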